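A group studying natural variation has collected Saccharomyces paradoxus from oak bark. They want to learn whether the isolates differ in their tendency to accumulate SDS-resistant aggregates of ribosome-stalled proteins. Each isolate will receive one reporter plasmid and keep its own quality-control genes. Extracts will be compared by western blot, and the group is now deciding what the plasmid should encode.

Use HA-tagged Protein A ZZ, with every lysine changed to arginine, stalled by a hammerhead ribozyme with no preceding stop codon.

The reasoning follows the chain's fate. Ltn1 targets lysines, so removing them favours aggregation-promoting CAT tails. Yet tailed chains must also accumulate to be seen. Lysine-free GFP accumulates poorly and, stalled at rare arginine codons, could make every isolate look aggregate-free. ZZ tolerates the substitution.

The evidence is qualitative and comes from S. cerevisiae, so first confirm that stop-codon controls with and without lysines are similarly abundant, and that stalling produces a slow aggregate smear.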